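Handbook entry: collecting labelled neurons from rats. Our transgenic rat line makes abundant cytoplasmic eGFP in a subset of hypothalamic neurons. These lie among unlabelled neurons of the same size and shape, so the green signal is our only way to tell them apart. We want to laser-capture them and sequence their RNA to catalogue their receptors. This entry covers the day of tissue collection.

Most people would snap-freeze, see little fluorescence, and then fix, sacrificing RNA. Try sucrose without fixative first.

1. Perfuse with PBS to clear blood, then with 20% sucrose in PBS. Scale up from the mouse volumes of 20 ml each.
2. Soak the brain in cold 30% sucrose in PBS overnight, then freeze it in −40 °C isopentane. In mice, this keeps bright cells visible through ethanol and xylene while sparing RNA.
3. Pilot one rat, because success in this species is unestablished. Look for identifiable neurons after complete drying and an RNA integrity number exceeding 8.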